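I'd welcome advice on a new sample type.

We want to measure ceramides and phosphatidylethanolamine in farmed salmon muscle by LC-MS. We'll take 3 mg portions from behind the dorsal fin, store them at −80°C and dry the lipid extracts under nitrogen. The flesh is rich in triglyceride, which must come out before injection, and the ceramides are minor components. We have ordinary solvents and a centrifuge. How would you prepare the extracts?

You need to remove a bulk material while keeping a trace one, and such steps tend to take whichever wanted components most resemble the waste or travel with it. Soil scientists who rinse separating salt from their mineral fractions, for example, wash away some of the carbon they meant to measure.

Your weakly polar ceramides are likelier than phosphatidylethanolamine to follow the fat, and would then read falsely low. A hexane/methanol partition is suitable, provided that you control the water. In mouse pancreas extracts, ceramides lose about a quarter of their methanol-layer signal at 2% water and over half at 5%, compared with none added, and chain length makes no evident difference. Just 2% removes most triglycerides and cholesteryl esters while keeping phospholipids and hexosylceramides.

Start with one partition between 2 mL of hexane and 1 mL of methanol containing 2% water, having added deuterated ceramide before extraction. Salmon may behave differently, so first run pooled extract in triplicate at 0%, 2% and 5%, analysing both layers. Adopt the driest mixture that leaves tolerable triglyceride.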